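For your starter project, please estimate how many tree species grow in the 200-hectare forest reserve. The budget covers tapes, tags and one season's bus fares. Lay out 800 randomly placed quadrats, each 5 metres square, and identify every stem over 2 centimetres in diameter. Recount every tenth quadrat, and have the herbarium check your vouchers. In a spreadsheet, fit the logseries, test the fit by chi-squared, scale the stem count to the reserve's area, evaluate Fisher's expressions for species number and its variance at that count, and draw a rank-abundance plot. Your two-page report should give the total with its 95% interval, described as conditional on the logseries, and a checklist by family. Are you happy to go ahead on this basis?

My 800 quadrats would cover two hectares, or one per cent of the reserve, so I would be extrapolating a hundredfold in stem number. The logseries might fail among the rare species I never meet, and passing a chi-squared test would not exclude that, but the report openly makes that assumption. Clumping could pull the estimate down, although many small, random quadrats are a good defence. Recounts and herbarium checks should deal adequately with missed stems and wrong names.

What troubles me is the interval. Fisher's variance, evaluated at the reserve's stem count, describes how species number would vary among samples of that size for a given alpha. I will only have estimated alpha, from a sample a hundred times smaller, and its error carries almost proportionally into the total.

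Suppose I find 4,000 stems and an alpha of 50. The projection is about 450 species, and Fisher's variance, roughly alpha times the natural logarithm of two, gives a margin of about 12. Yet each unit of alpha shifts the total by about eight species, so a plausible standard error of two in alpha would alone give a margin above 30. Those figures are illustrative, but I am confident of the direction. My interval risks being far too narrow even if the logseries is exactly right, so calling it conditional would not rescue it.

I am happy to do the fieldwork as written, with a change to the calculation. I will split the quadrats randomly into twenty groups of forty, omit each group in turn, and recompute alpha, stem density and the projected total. The jackknife variance of those totals estimates how much my projection depends on the quadrats I happened to draw. Is that the whole gap between a projection and the actual number of species in this reserve? Even a perfect alpha would tell me only how many species to expect in the other 99 per cent that my quadrats never caught.

With my illustrative figures, I would see about 220 species and infer another 230. If those occur roughly independently, their count has a variance of about 230 too. Fisher's expression supplies only about 35, so using it for this part would still risk too narrow an interval.

My variance will therefore be the jackknife variance plus the estimated number of unseen species, and my 95% margin will be 1.96 times its square root. Before reporting it as conditional on the logseries, I will check its coverage by repeatedly sampling and refitting simulated reserves whose totals I know. None of this needs extra bus fares.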